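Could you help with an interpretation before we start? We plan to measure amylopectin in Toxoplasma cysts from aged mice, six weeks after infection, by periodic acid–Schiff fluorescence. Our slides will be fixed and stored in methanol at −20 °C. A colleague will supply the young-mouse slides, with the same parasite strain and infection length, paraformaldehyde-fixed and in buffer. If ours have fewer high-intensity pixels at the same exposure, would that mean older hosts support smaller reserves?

Reply: Your two groups will reach the microscope by different chemical routes. Reading intensity as quantity assumes that equal amounts give equal light, and that assumption is open to doubt whenever specimens are preserved differently. Matching the exposure cannot undo a difference already on the slide.

For these cysts, the direction is known. Fixation and storage in methanol yield a duller signal than paraformaldehyde followed by buffer. Your aged group would therefore lose pixels from the top bin even if host age made no difference, and you could end up publishing a fixation effect as a finding about ageing. The dimming is unexplained and has only been described qualitatively, so you couldn't subtract it afterwards.

I would move your slides to your colleague's method. Alcohol may seem the safer home for a glucose polymer, but amylopectin is water-insoluble, like starch. Putting both groups in methanol would sacrifice signal, even though trends across infection survive it. Nor should you fix in paraformaldehyde and then store in methanol, as that combination is untested. Agree on matching collection schedules, fix every slide for 30 minutes in 4% paraformaldehyde in phosphate-buffered saline (PBS), and hold them all in PBS at 4 °C until you stain them together.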